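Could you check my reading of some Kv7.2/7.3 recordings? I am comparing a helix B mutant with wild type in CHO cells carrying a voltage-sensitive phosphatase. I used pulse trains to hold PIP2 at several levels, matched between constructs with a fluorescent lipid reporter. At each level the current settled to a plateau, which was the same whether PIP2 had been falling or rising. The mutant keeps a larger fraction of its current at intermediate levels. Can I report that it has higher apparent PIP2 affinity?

Resistance to depletion reflects apparent affinity when channels have equilibrated with the membrane's PIP2. A slowly responding mutant can outlast a brief depletion while needing more lipid, and then the direction must come from basal current and its rescue by PIP5K. Your currents reached the same plateau from both directions, so lag cannot explain the difference.

Go ahead with your reading. Plot fractional plateau current against the reporter signal and compare the curves, with intervals across cells. Keep the word "apparent," because gating contributes to these curves along with binding.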